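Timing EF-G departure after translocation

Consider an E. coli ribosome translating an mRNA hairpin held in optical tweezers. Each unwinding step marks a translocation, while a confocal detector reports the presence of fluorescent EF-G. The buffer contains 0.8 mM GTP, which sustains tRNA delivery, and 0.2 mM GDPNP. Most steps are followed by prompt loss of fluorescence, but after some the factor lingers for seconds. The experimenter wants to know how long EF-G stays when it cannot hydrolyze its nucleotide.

A single mixture cannot answer this question. Bound EF-G appears to release GDPNP slowly and refill from solution. GTP permits hydrolysis and departure, whereas fresh GDPNP restarts the wait. The stall can therefore last several times longer in an analog-rich buffer. A titration separates this behavior from a fixed lifetime.

1. Hold total nucleotide at 1 mM and prepare 0, 0.2, 0.5 and 0.75 mM GDPNP. The analog:GTP ratios, R, are 0, 0.25, 1 and 3.

2. Estimate dwells from τ ≈ τ0(1 + aR), where 1/τ0 is the analog dissociation rate and a is its capture efficiency relative to GTP. This guide is unvalidated, so begin with a = 1 and allow a twofold margin. Here it predicts roughly threefold longer stalls at the top ratio than in the original buffer.

3. Aim for a bleaching lifetime near ten times the longest τ, or correct with 1/τ = 1/τobserved − 1/τbleach. Bleaching shortens long events most and flattens the trend. Record for several minutes and censor truncated events.

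4. Time each event from unwinding to departure. Set aside visits without a step, which remain brief and dilute the slow population.

5. Fit p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast) by maximum likelihood. Never share τslow between mixtures, since its variation is the test. Leave f free, because it need not equal the analog fraction.

6. Plot both parameters against R with confidence intervals. A rise in f alone fits departure with analog bound. A rise in both supports exchange, and each lifetime must then be reported with its ratio.

7. Inspect long events for dark gaps that could indicate protein replacement. Even with continuous fluorescence, exchange remains a kinetic inference.

For further data collection, choose the mixture that yields the most complete long events per recording.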